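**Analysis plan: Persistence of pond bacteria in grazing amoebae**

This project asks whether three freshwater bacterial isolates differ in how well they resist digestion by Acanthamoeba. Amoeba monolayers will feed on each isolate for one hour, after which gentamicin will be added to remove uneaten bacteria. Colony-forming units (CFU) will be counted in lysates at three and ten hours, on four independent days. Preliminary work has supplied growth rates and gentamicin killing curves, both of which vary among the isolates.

The conventional design keeps a little gentamicin in the wells until harvest, but amoebae ingest fluid constantly, so the drug may reach the bacteria inside them. Antibiotic killing would then be scored as digestion, most heavily for the most susceptible isolate.

Our primary analysis will therefore use wells incubated without antibiotics. We will treat for two hours at the lowest concentration that fully kills all three isolates, wash three times, collect baseline lysates, and continue in drug-free medium.

The outcome will be ten-hour CFU divided by three-hour CFU. We will compare log ratios among isolates, with day as a blocking factor.

Supernatants will be plated after washing, at six hours, and before harvest, when monolayers will also be inspected. If pilot supernatant totals are substantial relative to lysate totals, we will improve killing and washing, exchange the medium periodically, or shorten the interval for all isolates.

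Because this reasoning comes from macrophages, its importance in amoebae is uncertain. Secondary wells will retain low-dose gentamicin to measure it. Differences confined to those wells that track susceptibility will not be attributed to digestion.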